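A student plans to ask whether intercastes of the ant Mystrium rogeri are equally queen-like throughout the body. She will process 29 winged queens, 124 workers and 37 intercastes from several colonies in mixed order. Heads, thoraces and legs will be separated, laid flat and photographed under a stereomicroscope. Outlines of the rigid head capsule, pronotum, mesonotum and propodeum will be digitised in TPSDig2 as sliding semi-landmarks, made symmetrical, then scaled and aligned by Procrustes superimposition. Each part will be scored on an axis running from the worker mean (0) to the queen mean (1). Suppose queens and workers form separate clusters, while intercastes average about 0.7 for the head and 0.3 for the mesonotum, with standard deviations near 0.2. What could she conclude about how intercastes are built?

I first wonder whether 0.7 on a head and 0.3 on a mesonotum can be compared. Queens and workers probably differ much more in the mesonotum, which is built for flight in queens. But each score is a fraction of that part's own worker-to-queen difference, measured against the same reference animals, and that suits her question. Error in the reference means would not necessarily cancel between parts, but if queen scatter is also around 0.2, their mean is uncertain by roughly 0.04, against a gap of 0.4.

Next I think about photography, because a domed queen thorax may sit differently from a worker's. Foreshortening that changes steadily from worker to queen is largely absorbed by the axis. To create this result, intercastes would need a peculiar tilt worth about 40% of the whole caste difference. With rigid parts separated, laid flat and processed in mixed order, I find that unlikely.

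The groups also differ in size, and Procrustes scaling leaves size-related shape in place. Heads might become queen-like at smaller body sizes than mesonota do. That could account for much of the gap, but it would explain how the mismatch arises without making it any less real. Plotting both scores against body size would explore this.

So I would conclude that these intercastes are mosaics, with heads on average closer to the queen shape and mesonota closer to the worker shape along the measured axes. The gap is about two standard deviations, and its standard error across 37 ants is roughly 0.05 if the scores are uncorrelated. They are not equally queen-like throughout. This fits parts responding differently to caste-determining signals, although outlines alone cannot establish that mechanism.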